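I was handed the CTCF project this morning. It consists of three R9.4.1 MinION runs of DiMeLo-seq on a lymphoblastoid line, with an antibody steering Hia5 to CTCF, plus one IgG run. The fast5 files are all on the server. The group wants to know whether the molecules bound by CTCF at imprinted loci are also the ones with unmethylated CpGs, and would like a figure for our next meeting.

These reads come from Hia5 depositing 6mA around bound CTCF, so my CpGs of interest pass through the pore beside modified adenines. Megalodon's all-context model tempts me because it outputs both marks, but its CpG calling deteriorates badly in that company. I could mistake calling errors for an effect of binding. I'll take CpGs from Nanopolish, whose hidden Markov model holds up despite knowing nothing about 6mA, keeping log-likelihood ratios ≥ 1.5 (methylated) or ≤ −1.5 (unmethylated). Then I'll score adenine labelling with nanoHiMe over about 50 bp at a time and match everything by read and coordinate.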